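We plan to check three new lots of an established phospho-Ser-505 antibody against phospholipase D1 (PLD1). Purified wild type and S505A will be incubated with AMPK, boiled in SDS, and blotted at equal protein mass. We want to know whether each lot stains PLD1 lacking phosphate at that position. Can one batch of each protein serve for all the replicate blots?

Endogenous PLD1 would normally be the worry in a mutant lane, but you are loading purified protein. The subtler question is whether a change that removes one function has removed others, since these often depend on common structure. In yeast, GFP deprived of lysines to avoid degradation also accumulates poorly, possibly from misfolding.

Alanine at Ser-505 reportedly does abolish basal lipase activity, which is why activation experiments call for glutamine. But that misleads only when the readout needs a working enzyme. Your proteins will be denatured and loaded by mass, and alanine cannot carry the phosphate whether the lipase is alive or dead.

So keep S505A, and use one batch of each. Freeze single-use aliquots after the kinase reaction, run both proteins side by side for every lot, and repeat on separate days with matched exposures. Include a lane of phosphatase-treated wild type to reveal any binding to the unphosphorylated serine, and accept lots that stain phosphorylated wild type clearly and leave both that lane and the mutant at background.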